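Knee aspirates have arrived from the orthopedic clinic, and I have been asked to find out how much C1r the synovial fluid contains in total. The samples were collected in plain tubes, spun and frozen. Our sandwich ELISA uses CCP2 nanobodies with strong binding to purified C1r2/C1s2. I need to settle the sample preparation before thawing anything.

Joint fluid contains C1q and C1s too, so its C1r may be locked inside calcium-dependent C1. In serum, that probably explains why tight binders can see nothing even after dilution. I'll split an aspirate between PBS with 0.05% Tween-20 and 0.5% BSA and the same buffer plus 5 mM EDTA, adding calcium to neither. Purified C1r gets both treatments too, because I'm extrapolating from sparse serum evidence. If chelation boosts just the aspirate, I'll adopt it for samples and standards, then verify that different dilutions yield the same concentration.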